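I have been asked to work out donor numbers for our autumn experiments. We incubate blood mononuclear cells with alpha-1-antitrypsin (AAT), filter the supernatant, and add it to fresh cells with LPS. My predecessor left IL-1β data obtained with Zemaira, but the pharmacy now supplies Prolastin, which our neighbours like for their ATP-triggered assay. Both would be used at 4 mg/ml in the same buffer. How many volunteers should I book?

A quick calculation from the old data would book volunteers for an effect that is probably absent. Suppression by these filtrates tracks AAT's free Cys232 thiol. Zemaira is purified with a reducing step and is thiol-rich, whereas Prolastin is thiol-poor, and matching buffers will not uncap its cysteine. I should therefore expect roughly zero, and a few extra donors would not rescue that. Our neighbours' experience is no reassurance, because the ranking reverses with ATP, where oxidized AAT is the active form.

First I need a fluorimetric thiol assay on both products after buffer exchange. Blank-corrected thiol molarity divided by protein molarity, about 77 µM here, gives thiols per molecule. There is no validated cutoff, so a known active lot is my reference.

Then I will pilot both within donors, measuring secreted IL-1β. The evidence is thin and causality unproven, so a small effect remains possible. If Prolastin is inactive, I will keep it as a comparator, order thiol-rich material, and calculate numbers from a pilot of that lot.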